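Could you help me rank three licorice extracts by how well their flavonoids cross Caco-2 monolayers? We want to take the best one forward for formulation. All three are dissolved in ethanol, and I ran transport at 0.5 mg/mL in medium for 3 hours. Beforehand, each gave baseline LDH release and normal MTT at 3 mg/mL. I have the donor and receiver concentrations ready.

Check leakage at 0.5 mg/mL before ranking. Ethanolic extracts can look harmless at high, precipitating doses yet damage membranes severalfold lower, so your winner might simply make the leakiest monolayer. Evidence is limited, so test each extract.

Run twofold dilutions from 0.5 to about 0.06 mg/mL for 3 hours, holding ethanol constant. Calculate LDH release as 100 × (treated − vehicle) / (full lysis − vehicle). Accept only doses below the first exceeding 10%, whatever MTT shows. Spin cell-free mixtures too, since absorbance loss rising with dose indicates precipitation. If any extract fails, repeat transport at a dose accepted for all three.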